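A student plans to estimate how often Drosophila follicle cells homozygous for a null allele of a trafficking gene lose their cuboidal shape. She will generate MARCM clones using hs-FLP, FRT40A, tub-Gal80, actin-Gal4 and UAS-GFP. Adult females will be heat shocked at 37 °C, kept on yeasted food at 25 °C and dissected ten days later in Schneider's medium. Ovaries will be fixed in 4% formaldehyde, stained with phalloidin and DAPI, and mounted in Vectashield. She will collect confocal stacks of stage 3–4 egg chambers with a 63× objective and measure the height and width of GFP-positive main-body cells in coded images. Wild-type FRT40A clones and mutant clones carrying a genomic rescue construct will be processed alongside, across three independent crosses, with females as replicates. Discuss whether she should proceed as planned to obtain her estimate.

Timing largely determines what these clones will represent. In well-fed females at 25 °C, follicle cells labelled outside the stem cell compartment should have passed through oogenesis within ten days. Marked cells in stage 3–4 chambers will therefore descend from recombined follicle stem cells. The intervening divisions should dilute both Gal80 and the inherited wild-type protein, so delayed labelling and residual gene function are unlikely to conceal a phenotype.

The same interval allows mutant stem cells to be lost from the niche, or badly affected daughters to die. That could reduce clone yield, and it would matter if she wanted the fate of every mutant cell ever generated. However, she is measuring shape among mutant cells present in the epithelium, and nothing stated suggests that this allele kills cells. A marked shortage of clones would also be apparent against her wild-type and rescue controls. Dissecting earlier would introduce younger clones with more residual protein, so it is not clearly an improvement.

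Normal changes in shape could mislead her in older chambers, where follicle cells become columnar or squamous. At stages 3–4, however, main-body cells should still be cuboidal, and restricting measurements to them excludes polar and stalk cells. They are still dividing, so some will round up during mitosis, but DAPI reveals mitotic figures and the wild-type clones establish that background. Fixation and mounting could alter dimensions, although these small chambers are relatively protected from compression and the controls receive identical handling. Confocal stacks let her avoid oblique sections. Finally, recombination makes other mutations on the chromosome arm homozygous too, but the genomic rescue tests whether the defect belongs to the intended gene.

I am fairly confident that none of these risks warrants changing the design, and she should proceed as planned. The result should be a sound estimate of how often mutant main-body cells present at stages 3–4 have lost their cuboidal shape.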